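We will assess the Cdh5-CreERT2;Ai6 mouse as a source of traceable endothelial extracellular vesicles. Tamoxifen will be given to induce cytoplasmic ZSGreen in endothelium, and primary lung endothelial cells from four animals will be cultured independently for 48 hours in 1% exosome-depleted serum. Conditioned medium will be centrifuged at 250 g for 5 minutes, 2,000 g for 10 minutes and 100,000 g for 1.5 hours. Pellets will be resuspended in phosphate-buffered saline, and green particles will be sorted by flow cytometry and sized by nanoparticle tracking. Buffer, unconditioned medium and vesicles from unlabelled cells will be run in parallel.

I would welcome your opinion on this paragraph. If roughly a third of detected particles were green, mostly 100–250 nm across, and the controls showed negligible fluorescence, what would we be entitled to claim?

Let's trace where the green can come from. Cdh5-driven recombination switches on ZSGreen in endothelium, and budding vesicles take some cytoplasm with them. Any contaminating fibroblasts should stay dark, and our controls deal with buffer, serum particles and autofluorescence.

Could we be looking at protein outside vesicles? Free ZSGreen is a tetramer of roughly 100 kDa and only a few nanometres across, so it pellets poorly in this spin and wouldn't register as a 100–250 nm particle. Aggregates are more credible, because ZSGreen can clump and dying cells could release it, and unlabelled controls can't exclude that. But to overturn our reading, aggregates would have to supply most of a population amounting to a third of all detected particles. From healthy cultures, cleared at 2,000 g, vesicles carrying cytoplasm are the likelier source. Protein stuck to surfaces would also have to be abundant to make individual vesicles bright, despite being heavily diluted in the medium. We can check both possibilities on an aliquot: enclosed cargo should be shielded from anti-ZSGreen antibody, and mild detergent should abolish vesicular events while largely sparing aggregates.

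Then we ask what a third means. Flow cytometry misses small, dim vesicles, the denominator includes residual serum particles, and coincident particles can count as one. Those effects could move the percentage appreciably, so we should check a dilution series, but they wouldn't create a green population. With no intermediate spin near 10,000 g, we also collect vesicles of mixed origin.

We could therefore claim that cultured lung endothelial cells from this mouse release ZSGreen-labelled particles consistent with extracellular vesicles, mostly 100–250 nm, which can be detected and sorted and make up about a third of detected events. That supports the mouse as a source of traceable endothelial vesicles. We would reserve “enclosed cargo” for the protection test, and wouldn't yet claim exosome identity, a true labelling efficiency or detectability in vivo.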